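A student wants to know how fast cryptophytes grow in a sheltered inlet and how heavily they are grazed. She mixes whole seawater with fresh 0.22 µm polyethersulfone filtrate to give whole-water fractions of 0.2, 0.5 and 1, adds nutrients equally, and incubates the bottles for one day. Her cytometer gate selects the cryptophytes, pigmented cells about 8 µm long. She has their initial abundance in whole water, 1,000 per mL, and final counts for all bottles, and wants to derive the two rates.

Take each starting abundance as the whole-water count times the whole-water fraction, and fit the usual straight line. The reasoning follows the cells from mixing to counting.

1. Let N be whole-water abundance, D the whole-water fraction and f the share of the counted population that passes the filter. The two liquids together supply N₀ = N[D + (1 − D)f].

2. Decide what f is for these cells. When coastal prokaryotes are counted, it is around 0.1, because the smallest and most slender get through a 0.22 µm membrane. Here the counted cells are 8 µm algae, many times wider than the pores, and any bacteria in the filtrate fall outside the gate. Thus f is effectively zero.

3. The expression reduces to N₀ = ND. Her three treatments start at 200, 500 and 1,000 cryptophytes per mL.

4. Assume that the algae divide at the same rate μ in every bottle, which the added nutrients help to ensure. Their grazers are also retained by the filter, so grazer abundance scales with D. If each grazer clears water at a constant rate, mortality is gD, where g is the grazing rate in whole water.

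5. Abundance then changes exponentially, so that Nₜ = N₀ exp[(μ − gD)t].

6. Taking logarithms gives the apparent growth rate, k = ln[Nₜ/(ND)]/t = μ − gD. She should calculate k for every bottle, with t equal to one day.

7. Regress k on D. The intercept estimates μ under the added nutrients, and the negative of the slope estimates g, both per day. She should inspect the plot for curvature, as in any such experiment, because saturated feeding would violate step 4.

The ordinary calculation is the right one for her counts, and no allowance for cells in the diluent is needed.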